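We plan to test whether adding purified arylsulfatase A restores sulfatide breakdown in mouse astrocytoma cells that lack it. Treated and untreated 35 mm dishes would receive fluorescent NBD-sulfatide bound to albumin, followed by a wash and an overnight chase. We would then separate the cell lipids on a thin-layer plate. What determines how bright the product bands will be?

The albumin carrier limits the starting signal. A product band reflects the label delivered, times the fraction degraded, times the fraction recovered.

Raise the first factor with FuGENE HD, which gives these deficient cells three to four times as much cell-associated label. Per dish, add 5 nmol NBD-sulfatide dissolved in 1.5 µL methanol and mixed with 1.5 µL FuGENE HD.

The last factor depends on sampling. Human fibroblast products show up much more strongly in the chase medium, and astrocytoma products may too. Therefore, switch carriers and analyze the medium alongside the cells.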